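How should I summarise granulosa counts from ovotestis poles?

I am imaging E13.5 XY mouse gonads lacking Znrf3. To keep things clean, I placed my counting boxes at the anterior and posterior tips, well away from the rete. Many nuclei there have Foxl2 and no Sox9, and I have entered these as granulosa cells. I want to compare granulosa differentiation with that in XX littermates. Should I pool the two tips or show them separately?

What stands out is that you rely on distance from the rete to identify the cells. In XY Znrf3 mutants, Pax8 expression reaches the ovarian poles, and the supporting-like cells associated with it become abundant and can express Foxl2. Your boxes may therefore hold considerably fewer granulosa cells than you entered, although the excess has not been measured in sections.

Keep the tips separate, and add the centre and mesonephric border. Restain for Pax8 alongside Foxl2, Sox9 and Nr5a1. Mesonephric tubules show whether Pax8 staining worked, but take the cutoff from negative-control background, since the most feminised supporting-like cells are the dimmest.

For each region, give Foxl2 cells lacking Sox9 and Pax8 as a percentage of gonadal somatic cells, labelled "candidate granulosa". Show your original definition beside it, and list Foxl2/Pax8 cells as possibly supporting-like.

The scheme is unvalidated, and neither percentage is a strict limit, because no known marker divides these populations cleanly. Claiming true proportions takes single-cell RNA sequencing of individual gonads, clustered with XX and XY controls of matching stage and strain.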